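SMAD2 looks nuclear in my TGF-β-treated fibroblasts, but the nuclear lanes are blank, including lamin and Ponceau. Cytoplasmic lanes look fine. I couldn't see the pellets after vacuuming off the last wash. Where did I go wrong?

You most likely aspirated the nuclei with the last wash. Washed nuclear pellets are small, translucent and often loose, and blank lamin and Ponceau mean that the whole fraction is missing, so this says nothing against your SMAD2 staining.

For the repeat:

- Start with a nearly confluent 10 cm dish per condition, and save a tenth as whole-cell lysate.
- Spin at 500 to 1,000 × g for five minutes at 4°C, with the hinge outward so you know where the pellet sits.
- Remove supernatants by pipette, leaving about 20 µL. Wash only once and keep the wash.
- Check a drop of resuspended material with trypan blue before and after washing. You should see plenty of blue nuclei both times.
- Dissolve the pellet in about 50 µL of SDS sample buffer, then sonicate and heat it.

If nuclei survive the wash but the lane stays blank, suspect poor solubilization, since a viscous DNA clump is easily left in the tube. If they vanish and the sample turns stringy during washing, they are bursting, so reduce the detergent and pipette more gently.

If you still have the original tubes, rinse them with 20 µL of hot sample buffer and blot for lamin. Next time, include phosphatase inhibitors and probe the whole-cell sample for phospho-SMAD2, which confirms the response even if fractionation fails.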